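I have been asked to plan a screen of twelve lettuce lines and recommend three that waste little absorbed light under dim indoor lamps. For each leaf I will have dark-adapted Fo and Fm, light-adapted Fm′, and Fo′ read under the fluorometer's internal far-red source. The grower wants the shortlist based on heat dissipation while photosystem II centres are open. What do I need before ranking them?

These signals arise from a measuring beam and scale with it. Internal far-red can brighten that beam, inflating Fo′ and shrinking my quenching estimate, (Fo/Fo′ − 1) × Fm/Fo.

I'll toggle far-red over an inert standard and a blank. If either shifts, I'll try subtracting the blank offset from Fo′ and dividing by the standard's remaining on/off ratio, verifying on a dimmer standard.

I can then write "ranked by instrument-checked open-centre quenching". Writing "equivalent to closed-centre quenching" would overreach, since corrected wild-type Arabidopsis values run about a third lower. I'll shortlist only after checking.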